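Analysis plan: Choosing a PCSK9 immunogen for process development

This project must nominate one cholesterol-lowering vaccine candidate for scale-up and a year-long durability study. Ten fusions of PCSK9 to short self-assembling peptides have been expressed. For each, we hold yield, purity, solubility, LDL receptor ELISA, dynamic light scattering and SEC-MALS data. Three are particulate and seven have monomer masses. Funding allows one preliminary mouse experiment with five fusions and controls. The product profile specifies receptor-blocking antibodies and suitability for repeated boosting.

The nomination will rest on immunization results, and apparent monomers will be represented among the five fusions tested. Such constructs can substantially outperform unfused antigen even when neither sizing method detects assembly. Filtering by size could therefore commit all later spending to a weaker candidate, and no downstream analysis would reveal the loss.

Eligibility. Only poor purity, precipitation, insufficient yield or loss of native binding will disqualify a construct. Size will be descriptive, because neither the product profile nor the target epitopes require an oligomer. Monomeric fractions will be retained.

Dissociation. Fusions and unfused PCSK9 will each flow over immobilized receptor on an SPR chip at 200 nM for two minutes, followed by fifteen minutes of buffer, in six replicates. We will divide the response R by its value at the start of dissociation, R0, and plot ln(R/R0) against time. The slope equals −koff for simple binding. A slope shallower than the control's, judged against replicate scatter, will raise priority, as will a stronger ELISA signal. Lacking these will not disqualify anything.

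Retention. If spare animals are available, each will receive a fusion in one footpad and unfused protein in the other, with comparable dye labeling. Popliteal node signals will be analyzed as pairs through at least 72 hours, because the order at 24 hours can later reverse.

Allocation. Places will reflect these hints, existing evidence of peptide assembly and coverage of different peptide types. Ties will go to small or shielded scaffolds, which tend to provoke less antibody against themselves.

Nomination. All groups, including unfused PCSK9 with identical domain boundaries, will receive matched doses and adjuvant. We will rank candidates by neutralization of receptor binding, supported by antigen and anti-scaffold titers.

Limitations. Evidence that sizing misses good immunogens is narrow, and neither dissociation nor retention has a validated threshold. We will plot every screening measurement against the immune response before relying on it again.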